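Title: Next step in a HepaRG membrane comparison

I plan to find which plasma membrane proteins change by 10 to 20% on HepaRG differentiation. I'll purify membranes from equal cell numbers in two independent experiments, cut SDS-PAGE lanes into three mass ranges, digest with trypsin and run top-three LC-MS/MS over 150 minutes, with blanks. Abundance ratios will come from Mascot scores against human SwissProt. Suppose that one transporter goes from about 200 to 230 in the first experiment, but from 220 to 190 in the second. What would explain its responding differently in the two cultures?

Before seeking a biological explanation, it is necessary to ask whether these numbers show a response at all. The apparent changes are +15% and −14%, but a Mascot protein score sums evidence for peptide identifications. It tends to rise with abundance without being proportional to it, and depends on which peptides were fragmented and how well their spectra matched.

With top-three acquisition, precursor selection varies between runs and depends on which other peptides elute at the same time. One accepted peptide commonly contributes roughly 30–60 points, so gaining or losing a single match could explain either 30-point shift. The two undifferentiated samples already differ by 20 points. Variation in membrane recovery and in-gel digestion could also readily reach 10–20%, and blanks control for none of this.

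Real differences between cultures, such as different proportions of hepatocyte-like and biliary-like cells, are possible, but these scores provide no evidence for them.

The likeliest explanation is therefore measurement variation, with no demonstrated difference in response. The transporter could be unchanged or could have changed modestly in either direction, and this design cannot resolve 10–20% effects. A suitable approach would use SILAC with cells mixed before fractionation, or targeted measurement of several transporter peptides against isotope-labelled standards with normalization for membrane recovery. The number of independent differentiations should be set from the measured variance and will almost certainly exceed two. Extracted peptide intensities from existing runs could offer a preliminary check, while Mascot scores should be kept for identification.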